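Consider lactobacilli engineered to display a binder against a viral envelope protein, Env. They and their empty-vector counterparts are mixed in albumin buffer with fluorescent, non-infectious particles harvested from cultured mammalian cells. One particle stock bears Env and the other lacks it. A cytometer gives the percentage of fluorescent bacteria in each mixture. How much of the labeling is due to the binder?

Let C be binder-dependent capture, A the natural adhesion of Env-bearing particles, and D the adhesion of Env-deleted particles. At low positive fractions, display cells given Env-bearing particles read approximately C + A.

Subtracting the Env-deleted reading yields C − (D − A). This equals C only when D equals A. In practice D can be several times A, so the answer comes out too low.

D probably reflects producer-cell glycoproteins binding bacterial lectins. Reducing it therefore calls for a sugar competitor, which albumin is not. Include 50 mM methyl-α-D-mannopyranoside in PBS with 2% BSA throughout binding, with stocks matched by capsid content. Expect D to shrink around fivefold while the display signal holds, making Env specificity much clearer.

Sugar does not eliminate A and may raise it slightly. Measure A on empty-vector cells in the same buffer, which gives:

C ≈ display percentage − empty-vector percentage, both with Env-bearing particles.

The mechanism is inferred from limited evidence, so compare all four mixtures with and without sugar initially. Omit it for mannose-recognizing binders, since it would then compete with C too.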